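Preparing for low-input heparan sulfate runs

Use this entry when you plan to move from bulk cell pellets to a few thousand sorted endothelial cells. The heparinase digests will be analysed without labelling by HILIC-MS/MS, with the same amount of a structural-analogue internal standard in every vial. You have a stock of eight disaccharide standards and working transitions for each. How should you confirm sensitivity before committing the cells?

The spike stays constant while the analytes fall, so any signal it adds to their channels will eventually dominate. ΔUA,2S-GlcNAc,6S can drop out before even the trisulfated disaccharide. Background from the standard is the likely explanation, on limited evidence.

1. Inject solvent first, ahead of all concentrated standards, to see what the system contributes.
2. Inject the internal standard alone at working strength, because solvent cannot reveal what the spike contributes.
3. Inject 0.025 pmol of each disaccharide, spiked and unspiked, ideally running these and the blanks three times. If blanks are clean, weakening by the spike suggests ion suppression.
4. Examine all eight channels, since the trisulfated peak cannot vouch for the rest.
5. If both blanks show analyte signal, trace carry-over or contamination. If only the spiked one does, try less spike, another lot or other transitions. Retest, because these may fail and less spike may worsen precision.
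6. Proceed unchanged if the blanks are clean and the spiked low standard is measurable. If background remains, derive limits from replicate spiked blanks and report blank-level peaks as not detected.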